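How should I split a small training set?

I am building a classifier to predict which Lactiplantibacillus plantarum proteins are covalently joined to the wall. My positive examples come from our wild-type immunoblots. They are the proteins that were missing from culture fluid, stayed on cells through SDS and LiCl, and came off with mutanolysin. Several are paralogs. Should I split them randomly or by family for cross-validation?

Your classifier could learn tight wall binding and report it as covalent attachment. Proteins can meet all your criteria in cells without any sortase, because washes miss some non-covalent interactions and digestion also frees trapped material.

Split by family, but fix the labels first. Repeat the fractionation beside a strain lacking all sortases, loading equal cell equivalents. Accept proteins that shift into its medium or washes as sortase-dependent positives. A sorting-motif mutant or chemical identification of the linkage also serves. Treat the rest as unresolved, and exclude them from both classes.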